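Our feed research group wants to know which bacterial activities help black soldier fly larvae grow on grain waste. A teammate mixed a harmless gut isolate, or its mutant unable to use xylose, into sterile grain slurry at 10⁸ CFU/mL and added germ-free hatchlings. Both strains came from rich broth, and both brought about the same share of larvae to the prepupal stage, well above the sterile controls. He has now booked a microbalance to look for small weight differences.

The weighing can wait until he has tried a smaller inoculum. His larvae received abundant bacterial biomass built from broth, which may replace whatever xylose metabolism normally provides. A microbalance would measure the same well-supplied larvae more precisely.

He should set up parent and mutant at about 10³ and 10⁸ CFU/mL in one run, using washed cells, doses confirmed on plates, identical rations and sterile controls. The small population has to multiply on the grain itself. If the parent cannot support development from 10³, he should step up to the lowest dose that reliably does.

Alongside daily scoring of prepupae, stalled larvae and deaths, he must count live bacteria in slurry over time and in late larvae. Across independent replicates, he can then compare strains within each dose with a binomial mixed model. Fewer prepupae with parental bacterial counts would point to a metabolic contribution worth confirming by complementation. With lower counts, the mutant may just establish poorly.

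This concern rests on one pathway in mosquitoes. A defect appearing only at the low dose would show that it extends to his system.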